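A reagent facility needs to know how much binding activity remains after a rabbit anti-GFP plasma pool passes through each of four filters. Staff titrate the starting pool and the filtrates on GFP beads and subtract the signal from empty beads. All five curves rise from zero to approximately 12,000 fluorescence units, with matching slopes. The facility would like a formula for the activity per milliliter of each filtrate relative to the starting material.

A dilution curve has both a height and a horizontal position, and EC50 records only the position. When plasmas plateau at widely different heights, that omission can spoil a ranking, and curve area or a near-plateau signal is preferable. Here every curve reaches 12,000 units, so there is no height difference to lose and the usual midpoint analysis applies.

Let C be the concentration of active antibody and d the reciprocal dilution. Each well receives C/d. With a common plateau T, slope s and half-maximal concentration K, the net signal is

y = T / (1 + (Kd/C)^s).

Setting y = T/2 gives EC50 = C/K. The filtrates come from one pool, and their parallel curves are consistent with an unchanged K, so K cancels in a ratio:

relative activity = EC50 of filtrate / EC50 of starting pool.

Fit the five curves together with shared T and s, allowing each its own EC50. Check the residuals, then multiply each ratio by 100 and report it as percent activity retained, with a confidence interval.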